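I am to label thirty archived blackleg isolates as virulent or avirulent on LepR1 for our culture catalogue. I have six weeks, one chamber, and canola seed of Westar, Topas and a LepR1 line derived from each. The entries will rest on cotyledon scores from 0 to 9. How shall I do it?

Whichever line I pick will speak for the gene in general, yet any established stock has quirks that travel into the measurement. A favourite laboratory strain of group B Streptococcus understates its lineage's expression of one gene because it lacks their usual DNA methylation system. If my host similarly understates LepR1 resistance, I will catalogue avirulent isolates as virulent.

The Westar-derived background does this, though nobody knows why. Some avirulent isolates reach 7 or 8 on it while others stay near 3, so one reassuring control proves little.

I will use the Topas LepR1 line, calibrated with several avirulent isolates and a virulent one, and read it at 10 and 14 days. An isolate earns the label "virulent" only if it exceeds about 8 on plain Topas and approaches that on the carrier.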